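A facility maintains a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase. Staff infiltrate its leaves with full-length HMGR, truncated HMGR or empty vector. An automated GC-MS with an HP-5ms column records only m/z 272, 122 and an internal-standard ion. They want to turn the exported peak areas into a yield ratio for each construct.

Most people would normalize each area to the internal standard and tissue mass, then divide by the empty-vector value. To see what that ratio measures, consider how the area arises.

The detector adds up everything producing a given ion within the integration window. HMGR, especially when truncated, raises a host compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. The normalized area is therefore

A = aT + bH,

where T and H are the amounts of taxadiene and host compound, and a and b are their response factors. With 1 denoting boosted leaves and 0 denoting controls,

R = (aT₁ + bH₁) / (aT₀ + bH₀).

If H₀ is negligible and taxadiene is unchanged, R = 1 + bH₁/(aT₀). This can reach severalfold without any real gain. Replication only estimates the wrong ratio more precisely, and empty vector never produces H₁.

Recovering T₁/T₀ takes these steps.

1. Set T to zero by expressing each booster in wild-type plants, alongside wild-type empty-vector controls. Every plant of the stable line carries the synthase, so none can serve this purpose.
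2. Reinject in full scan, m/z 30–300, since the existing files lack the ions that distinguish H.
3. Overlay those ions, 218, 203, 175 and 147, with 272 and 122. Compare spectra across the peak, particularly its leading edge, with a taxadiene reference and the booster-only extract.
4. If both compounds are present, change the oven program or column until a mixture of synthase-only and booster-only extracts resolves.
5. Calculate R from the resolved taxadiene peak, where A = aT. Confirm that it matches the full reference spectrum and is absent from wild-type plants.

Subtracting the booster-only area works only if H is identical with and without the synthase, which is unverified. Without separation, report the ratio as undetermined.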